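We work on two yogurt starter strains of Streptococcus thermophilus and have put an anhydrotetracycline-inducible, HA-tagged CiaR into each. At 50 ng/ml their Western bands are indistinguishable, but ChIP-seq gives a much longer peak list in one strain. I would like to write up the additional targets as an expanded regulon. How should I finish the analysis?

The longer list could come from the strain with less active CiaR. Equal bands can conceal a roughly fivefold difference in phosphorylation, and some regulators gain scattered peaks while losing promoter signal as phosphorylation falls. Either list could therefore be missing shared sites.

First, repeat both strains side by side at 50 and 200 ng/ml, with replicates and untagged and uninduced controls. Confirm that the higher dose yields more protein.

Second, quantify shifted CiaR as a share of the total on Phos-tag gels for each condition. Keep samples cold and unboiled, apart from a heated control.

Third, require the same cutoffs throughout, such as enrichment above four and an irreproducible discovery rate below 0.05. A pass at either dose in each strain makes a site shared, but show both doses.

Most importantly, plot each site's enrichment between strains, with separate promoter and non-promoter panels, and interpret the shifts using your gels.

Findings elsewhere are mixed, so check CiaR's behavior in a kinase-deficient version of the more phosphorylated starter before claiming expansion, even for sites absent at both doses.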